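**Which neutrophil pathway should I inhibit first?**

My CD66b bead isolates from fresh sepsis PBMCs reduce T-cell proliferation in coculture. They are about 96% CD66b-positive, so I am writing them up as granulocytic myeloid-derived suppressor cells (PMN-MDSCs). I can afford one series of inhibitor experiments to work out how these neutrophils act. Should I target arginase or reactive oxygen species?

**Accepted answer**

Find out which cells suppress before buying either inhibitor. Your 96% could include both CD66b-high CD14⁻CD15⁺ granulocytes and CD66b-low CD14⁺CD15⁻ monocytic cells, because the beads can collect both in sepsis. If HLA-DR is low, the latter have an M-MDSC phenotype and are plausible suppressors themselves. An inhibitor could restore proliferation by acting on them, and you would report the wrong cell's mechanism.

On your next isolates, stain input and product for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. The decisive plot is CD14 against CD66b on live singlets, with room for monocytes in your scatter gate. Use fluorescence-minus-one controls, and don't substitute CD15, which may resolve the groups badly in these patients.

Then sort both populations and test each beside the original mixture at matched ratios to T cells. Choose your inhibitor for whichever subset suppresses.

The evidence doesn't yet tell us how common this mixture is, so yours may prove mostly granulocytic. Until you know, write "suppressive CD66b⁺ cells enriched from PBMCs, possibly including both subsets."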